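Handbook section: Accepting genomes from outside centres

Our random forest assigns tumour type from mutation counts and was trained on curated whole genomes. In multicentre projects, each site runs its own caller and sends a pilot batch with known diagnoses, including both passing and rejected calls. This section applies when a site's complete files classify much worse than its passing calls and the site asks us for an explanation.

Search first for one dominant artefact, because a recurring error can cause most of the loss.

1. Compare rejected, passing and training spectra within tumour types, since an excess shared by unrelated types suggests a technical cause.
2. Check the leading classes for repeat context, which helps separate false calls from real ones.
3. Drop each suspect alone and rescore the unchanged forest. Divide the accuracy gained by the gain from full filtering, as the share varies between pipelines.
4. Verify on held-out tumours to guard against chance.

Filter fully for reported predictions.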